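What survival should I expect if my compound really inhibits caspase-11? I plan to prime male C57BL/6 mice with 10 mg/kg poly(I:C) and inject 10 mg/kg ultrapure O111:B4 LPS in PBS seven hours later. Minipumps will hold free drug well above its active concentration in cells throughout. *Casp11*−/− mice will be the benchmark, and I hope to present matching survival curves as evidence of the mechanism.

**Best answer:** Most people would ask whether the drug lasts long enough, but your pumps take care of exposure.

Think instead about the argument that a drug which imitates a knockout must hit the missing protein. It fails whenever the outcome has a second requirement, because interrupting that requirement produces an equally good imitation.

At your LPS dose, death can require TLR4 along with caspase-11, even though poly(I:C) induces the caspase without TLR4's help. So expect most knockouts to live, and perhaps most treated mice if the inhibitor is good. Unfortunately, you could expect the same of a compound that blocks TLR4 and never touches your enzyme. Matching curves would invite a false claim about mechanism.

Priming does not remove the need for TLR4 unless the challenge is also high enough. Titrate around 25 mg/kg in PBS in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, treating that number as a starting point from a single colony. Use the lowest dose that consistently brings *Tlr4*−/− mice to humane endpoints while *Casp11*−/− mice still fare better than wild type. Watch past 48 hours so that late deaths aren't counted as rescue.

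At that dose, expect roughly 20–30% of caspase knockouts to survive, and a selective inhibitor to do no better than they do. Distinguishing 25% survival from none takes about 25–30 mice per group. Compare compound with vehicle in *Tlr4*−/− mice too, where protection should persist, and support the target with an enzyme assay.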